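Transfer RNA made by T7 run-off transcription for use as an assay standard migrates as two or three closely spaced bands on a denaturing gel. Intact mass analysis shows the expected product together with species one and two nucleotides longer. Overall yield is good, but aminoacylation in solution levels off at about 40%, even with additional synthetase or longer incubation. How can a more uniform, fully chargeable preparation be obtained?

The longer species almost certainly come from T7 polymerase adding untemplated nucleotides after the terminal CCA, which prevents charging. The simplest fix is to make the template by PCR with a reverse primer carrying 2'-O-methyl residues at its first two 5' positions. This greatly reduces the additions, usually with little loss of yield.

Purify the transcript on a long 10 to 12% denaturing gel, loading lightly enough to resolve single nucleotides. Refold by heating to 80 °C for 2 minutes without magnesium, adding magnesium chloride to 10 mM at about 60 °C, and cooling slowly. Then recheck the intact mass and charging plateau. Around 80 to 90% is a good result.

If extensions persist, add a self-cleaving HDV ribozyme directly after the CCA. This gives a precise end but leaves a 2',3'-cyclic phosphate, which must be removed with T4 polynucleotide kinase, without ATP at about pH 6, before charging. Extra nucleotides that survive this approach are probably at the 5' end, especially if the transcript starts with several Gs, and a 5' hammerhead ribozyme addresses those. Phosphorylate the resulting 5' hydroxyl afterwards.

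If RNA of the correct mass still charges poorly, vary the refolding conditions and add inorganic pyrophosphatase to the assay. A few tRNAs need native modifications for efficient charging and are better purified from an overexpressing strain.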